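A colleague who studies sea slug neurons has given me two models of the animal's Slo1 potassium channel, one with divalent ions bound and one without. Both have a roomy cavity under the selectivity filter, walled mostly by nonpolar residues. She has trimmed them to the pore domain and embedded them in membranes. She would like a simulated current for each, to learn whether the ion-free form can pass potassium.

My instinct is to pin the backbone, since the rest of the protein is missing. But a greasy cavity may shut by losing water, which can require the inner helices to draw together and rotate nonpolar residues inward. Pinning them could make both models conduct, even with mobile side chains.

I will therefore minimize both and restrain their backbones at 1000 kJ/mol/nm² only for about 50 ns of filling. Then every protein position restraint comes off for at least 200 ns at zero voltage, until cavity water, opposing helix Cα distances, side-chain orientations and hinge hydrogen bonds level out.

Each model then gets five to ten unrestrained runs of about 1 µs at 300 mV in 1 M KCl, with I = Ne/t for N net crossings in time t. I will call the relaxed ion-free form non-conducting only if water and current both fall well below the bound, open control. Any compaction must be small, repeatable and absent from that control, with the tetramer intact. Even then, I will not have proved that this is the animal's closed state.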